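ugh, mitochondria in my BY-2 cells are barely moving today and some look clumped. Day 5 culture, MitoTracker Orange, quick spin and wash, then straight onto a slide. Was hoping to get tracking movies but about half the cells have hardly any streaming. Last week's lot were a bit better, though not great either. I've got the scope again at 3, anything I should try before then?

My best bet is that the cells are stressed by the spin and then running short of oxygen on the slide. Dense BY-2 cells use it up quickly in a pellet or under a coverslip, and streaming slows.

Before 3, take some straight from the flask with a cut tip and look at an uncovered drop in phase contrast or DIC. Compare that with cells that are only spun and washed, only stained, or mounted for ten minutes. Whichever step stops the streaming is the one to fix. In order of likelihood, I'd try these changes:

- Give them air and space. Use a thin layer of dilute cells in a glass-bottomed dish, with poly-L-lysine if they drift. On an upright scope, use a tape spacer and make a fresh slide every five to ten minutes.
- Skip the spin. Let the cells settle briefly, wash in room temperature medium from the same culture, and give them 20 to 30 minutes of gentle shaking to recover. Water or a different buffer can cause osmotic shock.
- Reduce the dye. Try 50 nM for 10 to 15 minutes, shaking in the dark, with DMSO at 0.1% or less. Too much impairs mitochondria and makes them more sensitive to light.
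- Turn down the illumination if movement fades as you record. Find cells in transmitted light, then start with one frame per second for one to two minutes.

If they're sluggish straight from the flask, the culture is the problem. Use a day 3 or 4 flask if anyone has one, or dilute some about 1:5 in fresh medium now and keep it shaking at 25 to 27 °C, though that may not rescue today's session. Since last week was also poor, check the shaker and temperature, and subculture for a day 3 attempt.

Stain small, staggered batches this afternoon so that none sits waiting in a tube.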